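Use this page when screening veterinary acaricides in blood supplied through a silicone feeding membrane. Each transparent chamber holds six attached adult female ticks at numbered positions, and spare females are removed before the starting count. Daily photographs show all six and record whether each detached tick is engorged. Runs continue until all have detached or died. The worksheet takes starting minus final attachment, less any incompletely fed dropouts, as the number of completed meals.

Use the worksheet's subtraction as it stands.

1. Accept each chamber's total, because every female is visible and tracked. Subtraction inflates efficacy when unseen feeders or late arrivals conceal departures, as with larvae on rodents, and neither occurs here.
2. Include dead attached females in the final count, so that they are not scored as fed.
3. Calculate 100 × (C − T) / C from mean completed meals in control (C) and treated (T) chambers, which allows for ordinary feeding failure.
4. Use chambers as replicates, because their ticks share one blood supply.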